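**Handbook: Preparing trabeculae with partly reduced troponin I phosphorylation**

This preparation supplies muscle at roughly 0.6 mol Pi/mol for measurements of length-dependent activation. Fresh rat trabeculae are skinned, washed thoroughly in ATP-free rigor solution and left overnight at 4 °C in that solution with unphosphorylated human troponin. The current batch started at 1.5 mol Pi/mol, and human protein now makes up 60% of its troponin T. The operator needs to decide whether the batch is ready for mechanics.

1. **Read the exchange recipe first.** When fresh muscle sits overnight with ATP, retained kinases can apparently phosphorylate the incoming troponin, so a dilution estimate comes out too low. This batch was washed and exchanged without ATP. Any kinases present lacked a phosphate donor, and the ordinary calculation applies.

2. **Take the exchanged fraction from troponin T.** The human form migrates more slowly than the rat form, giving a measure that is independent of troponin I phosphorylation. Here, f is 0.60.

3. **Multiply the starting level by the native fraction remaining.** Only native troponin I contributes phosphate, so the estimate is (1 − 0.60) × 1.5 = 0.6 mol Pi/mol, which meets the target.

4. **Reserve a piece for the routine Phos-tag blot.** This documents the level you will report. Include standards from both species, because singly phosphorylated human troponin I runs with unphosphorylated rat troponin I.

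5. **Mount, relax, set sarcomere length and measure as usual.** Adding a phosphatase step would remove phosphate that this experiment is meant to keep.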